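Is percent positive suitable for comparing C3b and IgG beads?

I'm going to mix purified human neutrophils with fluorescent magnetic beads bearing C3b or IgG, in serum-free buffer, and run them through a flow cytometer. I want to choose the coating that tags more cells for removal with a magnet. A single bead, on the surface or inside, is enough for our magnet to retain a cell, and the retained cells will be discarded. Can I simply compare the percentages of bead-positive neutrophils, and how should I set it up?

You can, because the percentage of cells carrying at least one bead is exactly the quantity you need.

That readout fails when the goal is to learn what share of bound beads has been internalized. Neutrophils in suspension leave proportionally more C3b beads than IgG beads outside, and a positive cell doesn't reveal where its beads are. That question requires comparing mean fluorescence with and without an external quencher. Your magnet retains a cell with one bead in either location, so quenching would only hide some cells that you ought to count.

Here is how I'd run it.

1. Divide each donor's neutrophils among a C3b tube, an IgG tube and a tube without beads. Keep the cell concentration and volume the same.
2. Add equal numbers of the two bead types, prepared as you will use them for removal. Incubate with the time, temperature and mixing planned for the real procedure.
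3. Handle the samples just as you would before applying the magnet, and acquire them promptly. Avoid extra washes or vortexing that could dislodge beads.
4. Run beads alone to see where free beads fall and how bright a single bead is. Gate on neutrophils, excluding free beads and cell clumps.
5. Use the bead-free cells to set a threshold above autofluorescence and below the signal from one bead.
6. Calculate 100 × bead-positive neutrophils / all neutrophils for each tube, and compare the coatings within each donor.
7. Put an aliquot of each mixture on the magnet and count the cells left in the liquid, as a routine check that your separation time is long enough.

Choose the coating that consistently gives the higher percentage of positive cells. If they tie, take whichever is cheaper or easier to prepare.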